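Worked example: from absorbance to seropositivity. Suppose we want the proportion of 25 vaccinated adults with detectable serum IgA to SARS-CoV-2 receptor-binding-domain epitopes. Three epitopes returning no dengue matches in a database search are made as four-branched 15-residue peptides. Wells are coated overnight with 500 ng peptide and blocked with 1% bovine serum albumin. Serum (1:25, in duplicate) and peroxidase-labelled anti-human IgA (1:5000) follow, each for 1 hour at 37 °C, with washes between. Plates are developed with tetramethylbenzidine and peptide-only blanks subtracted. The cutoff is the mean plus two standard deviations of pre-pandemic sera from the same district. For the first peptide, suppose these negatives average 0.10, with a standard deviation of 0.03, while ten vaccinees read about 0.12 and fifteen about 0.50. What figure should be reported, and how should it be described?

Let's put the cutoff on the board: 0.10 plus twice 0.03 gives 0.16. Ten vaccinees sit below it, and fifteen read about three times as high. Before counting them, we ask what separates vaccinees from controls besides antibody to this epitope.

Our peptide-only blank removes reagent background, but it contains no serum. At 1:25, IgA could stick to the plastic, the albumin or the branched scaffold, and subtraction would not cancel that. However, the pre-pandemic sera meet the same surfaces at the same dilution and read only 0.10. They have been stored longer, so could their background have faded? We would need a roughly fivefold loss to explain 0.50, which is implausible for properly frozen antibody. The ten recent sera at 0.12 also suggest that the two baselines are close.

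Next we consider cross-reactivity, since a database search cannot exclude dengue antibodies recognising a similar shape. Here the controls do the real work. Coming from the same district, they should carry broadly similar exposure to dengue and seasonal coronaviruses. Cross-reactivity common enough to lift fifteen of 25 people should have made those controls high or widely scattered, and they are neither.

Finally, our vaccinees lived through the pandemic, so some may have been infected as well. That could contribute substantially to their IgA, but it would still be antibody to the viral epitope. It limits what we say about the cause without changing the count.

So we report 15 of 25, or 60% (95% Wilson interval about 41–77%), as having detectable serum IgA binding the first receptor-binding-domain peptide at 1:25, using a pre-pandemic cutoff of 0.16. Moving to three standard deviations, or 0.19, gives the same count. We describe this as seropositivity to that peptide among vaccinated adults, and score the other two peptides against their own cutoffs.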